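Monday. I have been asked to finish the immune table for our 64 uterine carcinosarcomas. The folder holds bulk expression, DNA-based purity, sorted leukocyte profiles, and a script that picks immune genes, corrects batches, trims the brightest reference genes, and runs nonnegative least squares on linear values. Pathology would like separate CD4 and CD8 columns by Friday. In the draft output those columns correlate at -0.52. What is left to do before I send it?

First I need to find the highest-expressed signature gene in every tumor, pool those genes into one list, and delete the whole list from both the tumor matrix and the reference. Then I refit and recompute the Pearson correlation. While it stays at or below -0.3, I go around again with the genes that remain.

The script's trimming won't have covered this, because a gene can be modest in sorted cells and enormous in a carcinosarcoma. Ten times the residual carries a hundred times the penalty. With profiles as alike as CD4 and CD8, whichever better accommodates that gene takes signal from the other, and the draft could be showing exactly that.

Pathology will get the refitted columns, the deletion list, and the starting and final r. Since my stopping point selects that final r, it proves nothing. Better accuracy hasn't been established against cell counts either, so I'll request subset stains and confirm that I lost few genes and kept discriminating markers. If the markers go or the anticorrelation stays, I'll send one combined T cell column.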